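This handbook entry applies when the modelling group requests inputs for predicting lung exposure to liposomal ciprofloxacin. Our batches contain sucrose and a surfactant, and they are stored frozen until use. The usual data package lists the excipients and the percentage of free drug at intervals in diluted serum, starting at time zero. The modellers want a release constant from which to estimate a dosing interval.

A single fitted constant would mistake an initial burst for fast release and empty the simulated liposomes too early.

1. Exclude batches with deposits or growing turbidity. Despite sucrose, polysorbate 80 can cause agglomeration on freezing, whereas polysorbate 20 and Brij 30 are compatible.
2. Enter the initial free percentage, R0, as immediately available, because compatible surfactants mainly raise this fraction.
3. Fit the remainder using 100 × (Rt − R0)/(100 − R0), where Rt is percent free at time t. Freezing crystallizes trapped drug, roughly halving its release rate.
4. Confirm against unfrozen material, since the evidence is limited and in vitro.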